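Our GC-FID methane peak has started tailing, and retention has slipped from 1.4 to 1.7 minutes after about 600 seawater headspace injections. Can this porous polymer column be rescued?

Probably, yes. My best bet is accumulated water, which a bakeout usually clears. However, methane is barely retained on these columns, so a 20% delay also strongly suggests reduced carrier flow, and 600 injections is plenty to wear out a septum.

Start by replacing the septum, checking for leaks and measuring column flow with the flame and detector gases off. Do this before baking, because oxygen damages hot polymer. If restoring the flow restores the peak, you're done.

Otherwise, purge with carrier for 30 minutes, then bake overnight at about 150 to 180 °C, staying at least 20 °C below your column's limit. Check that first, since some polymers tolerate only 165 °C. Disconnect the detector end, venting safely if you use hydrogen. Afterwards, compare five standard injections with an old chromatogram.

If tailing persists, suspect salt from droplets on the needle. Clean the inlet and change the liner, then replace the inlet glass wool and first few centimetres of packing, or trim about 30 cm from a PLOT column. Replace the column only if that fails too.

To prevent a repeat, keep the needle clear of the liquid, change septa every 100 injections or so, and finish each day with 30 minutes at 120 °C. Recalibrate before running samples.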